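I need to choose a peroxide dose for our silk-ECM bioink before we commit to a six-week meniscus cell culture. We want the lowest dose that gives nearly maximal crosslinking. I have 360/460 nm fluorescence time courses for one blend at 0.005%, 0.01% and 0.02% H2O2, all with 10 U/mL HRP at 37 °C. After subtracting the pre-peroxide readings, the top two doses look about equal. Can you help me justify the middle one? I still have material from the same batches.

Run one more plate before choosing, because that tie could be misleading. With HRP present, peroxide can reduce the ECM's background fluorescence over the first ten minutes or so, and higher doses remove more. Your top dose might be making more di-tyrosine while losing more background. The initial reading cannot reveal this, and neither could a control without peroxide.

1. At each dose, run the blend, silk alone and ECM alone, matching the bioink's concentrations and HRP. The ECM-only wells are the essential addition. Repeat them without HRP to separate drift from reaction-driven loss.
2. Measure before dosing, straight afterward, and at intervals of five minutes or less. Keep the pre-dose value as F(0) if the added volume is negligible. Otherwise, use the first post-dose value.
3. Subtract F(0) from each silk and blend trace to get S(t) and B(t).
4. For each dose, identify tmin, when the mean ECM-only trace stops falling. Calculate E(t) = F(t) − F(tmin) for each ECM well from then on, and record D = F(0) − F(tmin). Crosslinking before tmin remains hidden.
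5. Compare B(t) with S(t) + E(t) at every dose. A blend may exceed the sum because silk limits the loss or forms extra bonds with ECM, and these readings cannot say which.
6. Choose your dose twice, first from the blend plateaus as measured and then with each dose's own D added.

If the middle dose qualifies both ways, fluorescence supports your choice. If the top dose pulls clearly ahead once D is added, the assay has not settled the question. Do not present the adjusted plateaus as corrected values, since the true loss within a blend is unknown.

This behavior is documented for just one ECM source, so keep your original analysis if your digest shows no dip. In either case, verify that the chosen ink forms a stable gel before starting the culture.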